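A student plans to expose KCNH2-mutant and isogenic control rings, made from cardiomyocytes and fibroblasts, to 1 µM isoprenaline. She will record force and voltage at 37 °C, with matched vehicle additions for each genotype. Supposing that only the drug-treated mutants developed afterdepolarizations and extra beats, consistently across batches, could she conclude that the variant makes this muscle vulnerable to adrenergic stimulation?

Disturbance from pipetting would be the usual objection, but the vehicle additions account for it.

The design does resemble those in which a simplified test leaves out the demand that reveals a fault. Flatworms depleted of neural support cells avoid light almost normally until prolonged shaking under a lamp exposes their deficit. Similarly, KCNH2 variants can make sympathetic neurons hyperactive, so tissue that beats evenly in isoprenaline may turn irregular when fused mutant neurons are activated with nicotine under atropine.

Such an omission, however, misleads by concealing an effect, and so undermines negative conclusions. The supposed result is positive, and comes from rings containing no neurons. Whatever nerves might add, muscle and agonist would have been sufficient.

She could therefore draw her conclusion without building innervated tissue. She should compare extra beats across genotypes and treatments, and report a susceptibility of the muscle itself to beta-adrenergic stimulation at this dose.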